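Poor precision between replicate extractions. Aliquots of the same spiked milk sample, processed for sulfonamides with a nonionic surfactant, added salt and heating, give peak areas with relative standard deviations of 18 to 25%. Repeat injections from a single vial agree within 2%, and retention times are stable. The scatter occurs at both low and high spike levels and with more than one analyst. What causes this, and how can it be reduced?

The likeliest cause is inconsistent recovery of the small surfactant-rich phase in this cloud-point extraction. Decanting loses some of it or leaves variable amounts of water, so adding a fixed volume of solvent gives different final concentrations. Chill the separated tubes on ice for 5 to 10 minutes, aspirate the aqueous layer, and dissolve the extract in methanol to a fixed final volume. Add an internal standard, ideally a labeled sulfonamide, to the milk before extraction.

Next is uneven phase separation, especially if tubes cool below the cloud point while spinning. Heat them in a water bath 15 to 20 °C above it for a fixed 15 minutes, then centrifuge immediately in a prewarmed rotor.

Residual fat and protein can also blur the interface, so defat and deproteinize first. Then buffer to about pH 4 to 5, where most sulfonamides are neutral.

To distinguish these causes, extract six spiked buffer and six spiked milk aliquots in preweighed tubes, and weigh the retained phases. Variable weights in both sets implicate separation or collection, while scatter only in milk points to cleanup. Steady weights with variable areas suggest pH or incomplete dissolution.

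An RSD below 10% is a realistic target. If it remains above 15%, switch to acetonitrile extraction with dispersive C18 cleanup.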